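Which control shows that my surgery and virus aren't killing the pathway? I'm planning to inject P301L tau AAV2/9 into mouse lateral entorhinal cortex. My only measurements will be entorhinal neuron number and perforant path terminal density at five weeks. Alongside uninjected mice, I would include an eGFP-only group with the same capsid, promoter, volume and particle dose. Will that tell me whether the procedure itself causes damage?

Yes, that is the right control for your question.

An eGFP-only group misleads when someone uses it to argue that tau spreads specifically into target neurons. Once tau destroys this projection, co-injected eGFP also appears in scattered granule cells, whereas eGFP given alone stays in the pathway. A study of spread therefore needs a group given both vectors together.

You are measuring only source neurons and their terminals. How a protein might get into a granule cell has no bearing on whether the needle and vector injure the pathway. For that, you want the same procedure and particle load without tau, which is what you have planned.

Assign the mice at random, confirm injection placement and expression, and score the sections blind. Compare eGFP mice with uninjected mice to estimate damage from the injection and control vector. Then compare tau mice with eGFP mice to estimate the additional loss due to tau expression. Run the three groups as they stand.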